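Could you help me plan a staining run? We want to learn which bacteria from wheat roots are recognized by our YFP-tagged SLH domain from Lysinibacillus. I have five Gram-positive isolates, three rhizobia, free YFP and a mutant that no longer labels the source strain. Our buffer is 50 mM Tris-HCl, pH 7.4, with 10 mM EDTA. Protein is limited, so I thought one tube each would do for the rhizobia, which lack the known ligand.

Spend your protein first on an EDTA-free tube for every strain, rhizobia included. Lacking the known ligand does not rule out binding to something else on the surface. Your buffer releases lipopolysaccharide and can disturb Gram-positive S-layers, so it could create the very negatives you expect.

Harvest the isolates and source strain during exponential growth, wash them in plain Tris and prepare matched tubes with and without EDTA. Use small volumes at roughly 0.16 µM probe. After an hour at 37°C and two washes, score cells that appear whole under phase contrast. Run free YFP alongside, and use your mutant on any surprises.

Build your list of native binders from the EDTA-free tubes, keeping strains whose signal vanishes on treatment. A signal that strengthens with EDTA suggests hidden or occupied sites. Record no detectable binding only when both tubes are dark.

This effect rests on limited microscopy, and the surface ligands remain unidentified. Your rhizobia may well be negative, but it takes the second tube to find out.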